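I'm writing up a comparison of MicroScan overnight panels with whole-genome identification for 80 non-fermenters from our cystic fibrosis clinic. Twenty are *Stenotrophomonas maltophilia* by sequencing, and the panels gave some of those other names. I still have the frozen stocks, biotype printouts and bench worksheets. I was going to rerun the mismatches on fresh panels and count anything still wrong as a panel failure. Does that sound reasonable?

Hold the fresh panels and look at the oxidase entries on your worksheets. A positive can by itself move *S. maltophilia* to another species, and whether you get one can depend on the brand. Rerunning with the same reagent could reproduce the error and wrongly blame the panel.

1. Get a competing oxidase product. Verify both on your standard controls plus, ideally, ten or more independent *S. maltophilia*, because the controls alone won't expose borderline behavior. Use shared overnight blood agar cultures and the stated reading times.
2. Commit to the product that reads this species negative without missing positive controls.
3. Retest all original positives and misidentified isolates under code. Positives on both products stand, whatever the genome says.
4. Recompute each biotype, altering only oxidase. Recovery of the right species at 85% or above points to an oxidase error.
5. Present original and revised accuracy, naming products and lots and separating the two kinds of error.

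This species is a quarter of your collection, so misnaming one in five would cost five points overall. The effect is not widely documented, so let your paired readings establish its size.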